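A pharmacologist would naturally assume that a drug which wakes a methylated gene has removed its methylation. But in cells with scarce, truncated DNMT1, the enzyme maintaining those marks, histone-directed drugs activate genes that stay methylated. The shortened enzyme probably also recruits other repressors poorly.

A microbiologist might likewise assume that deleting Legionella's export adaptor IcmS affects only its own cargo. In stationary phase, however, the mutant also degrades the secretion component DotL, and other cargo stalls too. Each mutant lacks more than its label says.

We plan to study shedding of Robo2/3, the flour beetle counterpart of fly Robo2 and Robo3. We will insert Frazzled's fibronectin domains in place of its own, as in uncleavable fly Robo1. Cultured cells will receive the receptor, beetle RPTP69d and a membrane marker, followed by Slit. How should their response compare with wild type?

The borrowed replacement is extensive, and such changes often disrupt partnerships along with the targeted activity.

- The altered part is DNMT1, IcmS or the fibronectin region.
- The activity under study is methylation, cargo recognition or shedding.
- The further loss is probably repressor recruitment, certainly DotL, and perhaps RPTP69d binding.

A weaker response is therefore plausible even if shedding is irrelevant. Neither parallel predicts whether cleavage will stop.

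For fly Robo3 in culture, it doesn't. The swap leaves cutting intact and eliminates detectable binding to RPTP69d, which ordinarily lifts surface levels. Suspect the same in the beetle, and check by blotting and co-immunoprecipitation. Find the beetle receptor's own cleavage site, alter a few residues there, and accept only variants that are cut less while keeping wild-type partner binding and surface levels, with and without RPTP69d.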